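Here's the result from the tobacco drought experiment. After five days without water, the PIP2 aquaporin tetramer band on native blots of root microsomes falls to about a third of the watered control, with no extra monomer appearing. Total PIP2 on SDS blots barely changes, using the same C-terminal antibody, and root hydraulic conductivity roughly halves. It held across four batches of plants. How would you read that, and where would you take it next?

My first reading is that PIP2 is still present but has moved into a form that your native blot doesn't recover or detect. With steady total protein and no extra monomer, there is little support for degradation or tetramer disassembly. The conductivity drop fits aquaporin gating or internalization, although suberization and other root changes could contribute.

The likeliest explanation is poorer extraction, since drought changes membrane lipids and PIP trafficking, and protein that resists mild detergent is lost in the clearing spin. Next is epitope masking. The PIP2 C terminus carries regulatory phosphorylation sites, and a conformational change or bound partner could hide it in the native protein while leaving the SDS signal intact. Third, tetramers may enter larger assemblies that smear or stay in the well.

I would start by following the protein through the extraction. Solubilize watered and droughted microsomes at the same detergent to protein ratio, spin at 100,000 g for 30 minutes, and run equivalent proportions of input, supernatant and pellet on an SDS blot. Use fresh reducing agent, avoid boiling, and count both monomer and dimer bands. If drought shifts PIP2 into the pellet, try 0.5 to 2% DDM to see whether the tetramer returns.

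If the supernatants match, run native lanes, including the wells, into a second SDS dimension. Equal signal at the tetramer position means masking, which an antibody to another region can confirm. Signal higher up means larger complexes, worth examining by mass spectrometry. Include a dilution series of the control to check that the threefold drop is within the linear range.

Then connect it to the physiology. Use two-phase partitioning or immunolocalization to measure PIP2 at the plasma membrane, since microsomes also contain internal membranes. A drying and rewatering time course would be especially useful, because recovery of both the band and conductivity within hours, at constant total PIP2, would support reversible regulation.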